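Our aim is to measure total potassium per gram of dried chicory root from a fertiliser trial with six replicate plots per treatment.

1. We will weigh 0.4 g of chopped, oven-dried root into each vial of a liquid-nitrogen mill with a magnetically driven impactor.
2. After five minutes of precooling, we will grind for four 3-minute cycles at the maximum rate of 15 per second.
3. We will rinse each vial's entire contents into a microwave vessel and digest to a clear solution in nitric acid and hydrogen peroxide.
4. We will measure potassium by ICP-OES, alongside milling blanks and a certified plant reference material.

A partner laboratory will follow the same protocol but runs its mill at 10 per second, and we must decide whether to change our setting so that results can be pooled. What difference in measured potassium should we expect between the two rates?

Following the potassium from the balance to the instrument is the simplest way to see whether milling rate can matter. The root is weighed first, so both the sample mass and the amount of potassium are fixed before grinding begins. The vial is closed, and potassium neither evaporates nor breaks down in it.

Changing the rate could alter particle size in either direction. That would be a real concern if only part of the powder were analysed, or if the method relied on a short leach whose yield depended on surface area. But both laboratories transfer everything and digest it to a clear solution, so coarse and fine particles give up their potassium equally completely. The milling blanks and certified reference material already in the protocol will show any contamination or calibration offset.

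I would expect the same potassium per gram at both rates, within normal measurement variation. There is no need to change from 15 per second, and the two sets of results can be pooled.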